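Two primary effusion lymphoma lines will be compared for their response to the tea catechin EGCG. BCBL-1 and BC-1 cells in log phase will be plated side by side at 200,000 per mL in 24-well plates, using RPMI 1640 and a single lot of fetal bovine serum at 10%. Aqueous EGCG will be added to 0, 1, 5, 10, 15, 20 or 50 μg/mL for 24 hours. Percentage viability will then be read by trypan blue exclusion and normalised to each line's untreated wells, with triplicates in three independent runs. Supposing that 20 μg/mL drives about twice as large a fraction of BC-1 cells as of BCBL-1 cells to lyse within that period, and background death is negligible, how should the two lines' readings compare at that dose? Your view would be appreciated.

My first thought is that trypan blue only reports membrane integrity, so arrested or early apoptotic cells will count as viable. That would matter if I wanted total damage, but the difference supposed here is in lysis, which is exactly what admits the dye. Injured but intact cells don't undermine that comparison.

I also wonder about the denominator. Dead cells that disintegrate completely escape counting, and survivors that keep dividing dilute the dead fraction. To erase a twofold difference, though, BC-1 would have to lose about half its corpses while BCBL-1 lost none, or its survivors would have to substantially outgrow those of BCBL-1. Most cells dying within 24 hours should remain as countable blue bodies, and there is time for only about one doubling even without treatment. I would expect a modest shift in the ratio at most.

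So I expect BC-1 to read clearly lower at 20 μg/mL, with roughly twice the loss of viability. For illustration, if BCBL-1 reads 80%, BC-1 should read about 60%. The twofold relationship applies to the blue fractions, and with negligible background death, normalising to untreated wells will barely change it.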